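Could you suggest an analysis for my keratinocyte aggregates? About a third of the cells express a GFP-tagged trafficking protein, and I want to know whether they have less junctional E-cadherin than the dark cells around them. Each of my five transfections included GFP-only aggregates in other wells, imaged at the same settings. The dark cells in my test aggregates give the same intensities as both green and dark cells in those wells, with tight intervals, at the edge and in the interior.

Use the surrounding dark cells as your reference. That choice can shrink or reverse an effect when expressing cells alter their neighbors, but your dark cells closely match separate control cultures on the very measurement you are comparing.

Subtract background, then calculate green minus dark junctional intensity within each aggregate, pairing edge with edge and interior with interior. Average those differences within each transfection. For each position, report the mean and confidence interval across the five transfections, and show the GFP-only values alongside so readers can see that the reference holds.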